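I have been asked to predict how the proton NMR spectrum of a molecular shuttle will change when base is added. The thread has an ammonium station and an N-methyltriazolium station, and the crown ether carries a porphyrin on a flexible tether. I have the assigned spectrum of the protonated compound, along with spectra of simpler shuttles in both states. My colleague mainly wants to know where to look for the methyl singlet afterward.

The simpler shuttles suggest upfield, but they have no porphyrin that can reach the thread. Our protonated dication is probably tightly folded, with the porphyrin already shielding the vacant triazolium. Base brings the crown onto that station and loosens the fold, so the methyl can lose more shielding than it gains.

I will therefore tell her to look about 0.6 ppm downfield of the present signal. I trust the direction more than the size or the explanation, which rests mainly on calculations. A matching shuttle without the porphyrin should move upfield, giving us a check.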